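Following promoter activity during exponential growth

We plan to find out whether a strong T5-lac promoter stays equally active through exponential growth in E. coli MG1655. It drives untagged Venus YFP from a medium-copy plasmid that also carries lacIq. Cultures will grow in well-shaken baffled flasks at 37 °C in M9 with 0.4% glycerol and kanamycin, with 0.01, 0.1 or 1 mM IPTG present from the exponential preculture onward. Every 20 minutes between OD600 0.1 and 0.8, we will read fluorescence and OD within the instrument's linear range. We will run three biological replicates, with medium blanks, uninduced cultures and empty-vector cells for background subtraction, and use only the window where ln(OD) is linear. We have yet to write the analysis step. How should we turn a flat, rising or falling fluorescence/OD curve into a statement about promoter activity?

Untagged Venus is very stable in E. coli, so fluorescence/OD reflects a pool that synthesis fills and growth dilutes. A flat curve therefore means that the cells keep making Venus just fast enough to offset dilution. If R is background-corrected fluorescence/OD and μ is the slope of ln(OD), the synthesis rate per unit biomass is dR/dt + μR.

Venus only becomes visible after an oxygen-dependent maturation step, so poor aeration could mimic a weakening promoter. That is unlikely in well-shaken baffled flasks on glycerol below OD 0.8, and a constant maturation delay does not tilt the curve in balanced growth. The climb that follows induction could mimic a strengthening promoter, but having IPTG in the exponential preculture should have largely put that behind you. Your glycerol is ample for this density, IPTG is not metabolized, and the empty-vector cells and linear range take care of autofluorescence and detector saturation. Restricting the analysis to constant growth also keeps a change in dilution from passing as a change in expression.

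I am confident the standard analysis suits this design, so go ahead. Subtract the medium blanks, then the empty-vector fluorescence/OD at matching density, and treat the uninduced cultures as your measure of leak. Fit μ and a straight line through R against time for each flask, calculate dR/dt + μR from those fits, and report its change across the window with an interval based on the three replicates. Each flask needs its own μ because strong induction may slow growth, which raises R even at the same synthesis rate.

A flat curve then means constant activity, equal to μR. A steady rise or fall means increasing or decreasing activity, whereas a curve relaxing toward a plateau can reflect constant activity with the pool still catching up, in which case a curved fit will leave dR/dt + μR level. State the result as Venus output per unit biomass from this construct, which includes plasmid dosage and translation as well as transcription.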